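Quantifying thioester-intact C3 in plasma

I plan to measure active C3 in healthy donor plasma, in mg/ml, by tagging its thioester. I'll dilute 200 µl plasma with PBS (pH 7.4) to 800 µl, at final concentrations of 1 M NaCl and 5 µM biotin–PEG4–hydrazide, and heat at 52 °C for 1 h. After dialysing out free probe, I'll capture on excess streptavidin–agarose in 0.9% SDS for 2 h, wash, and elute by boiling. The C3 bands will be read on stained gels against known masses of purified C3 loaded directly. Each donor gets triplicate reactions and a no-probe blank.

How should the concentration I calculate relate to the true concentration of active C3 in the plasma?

I first ask what the plasma C3 goes through that the standard doesn't. The standard goes straight onto the gel, whereas plasma C3 must be tagged, survive heating and dialysis, bind the beads and elute. Staining per unit mass should cancel if I compare the same chains, but none of those yields will. The no-probe blank only corrects for nonspecific binding.

My main worry is tagging. Plasma contains roughly 1.2 mg/ml C3, or about 1.6 µM after dilution. C4 and α2-macroglobulin add roughly another 3 to 4 µM of thioester, so 5 µM probe is only about stoichiometric. More importantly, once heat exposes a thioester, it reacts only once, and hydrazide must compete with hydrolysis and internal autolytic cleavage. Those routes destroy the site without adding biotin, so longer heating won't rescue it. For near-complete tagging, the probe would have to outrun both at micromolar concentration. Hydrazides are good nucleophiles at this pH, but I would expect that to take millimolar levels.

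Recovery is my second concern. Heated protein can aggregate, 0.9% SDS can weaken capture, and boiling may not release everything. Excess beads help, but these losses could plausibly cost tens of percent or more, all in the same direction. Triplicates could agree closely while sharing the whole bias.

I therefore expect the calculated concentration to fall far below the true active C3 concentration, probably by tenfold or more as a rough estimate, with bands possibly close to the blank. I would check whether 5 µM was meant to be 5 mM, then titrate the probe into the millimolar range. Even a plateau wouldn't prove complete recovery, so I would calibrate by spiking C3 of known thioester content into C3-depleted plasma and taking it through the entire procedure, with methylamine-inactivated plasma as a specificity control.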